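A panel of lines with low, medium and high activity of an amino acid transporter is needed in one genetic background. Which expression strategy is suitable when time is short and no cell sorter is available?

Use an all-in-one doxycycline-inducible lentiviral vector, which gives all three levels from one antibiotic-selected pool in two to three weeks.

1. Transduce a line with low endogenous activity at an MOI of about 0.3, alongside an empty vector control.
2. Select with puromycin, typically 1 to 2 µg/mL for three to five days, using tetracycline-free serum.
3. Titrate doxycycline from 1 to 1,000 ng/mL for 48 hours and choose doses by initial uptake rate, since activity often plateaus before protein does.

Intermediate doses can give mixed on and off cells, so check by immunostaining. If uniformity or long culture matters, make three parallel pools with constitutive promoters of graded strength, such as UbC, PGK and EF1α. For LAT1 or xCT, co-express SLC3A2, which can otherwise limit surface delivery. If you express xCT alone to mimic a natural line, match the two by uptake and expect yours to need a stronger band on a blot.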